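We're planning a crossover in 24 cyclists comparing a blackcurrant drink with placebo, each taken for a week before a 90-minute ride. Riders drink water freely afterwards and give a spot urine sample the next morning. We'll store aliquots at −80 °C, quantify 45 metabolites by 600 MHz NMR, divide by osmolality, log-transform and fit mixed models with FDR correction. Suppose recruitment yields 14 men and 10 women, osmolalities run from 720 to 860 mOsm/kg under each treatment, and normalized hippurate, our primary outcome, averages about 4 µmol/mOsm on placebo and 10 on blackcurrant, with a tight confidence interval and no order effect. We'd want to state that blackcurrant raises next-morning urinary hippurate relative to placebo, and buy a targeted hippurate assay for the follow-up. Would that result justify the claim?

My first concern with a spot sample after exercise and free drinking is dilution, and whether dividing by osmolality could create the difference. Here the osmolalities cover the same narrow range under both treatments. Even if I set the extremes against each other, 860 over 720 is only about 1.2, against a 2.5-fold effect. The unnormalized concentration must have risen substantially too. Nor is hippurate distorting its own denominator, since 10 µmol/mOsm is only about 1% of the total.

Could the riders themselves explain it? Sex, habitual diet and gut microbiota all influence hippurate, but each person serves as their own control, so the split of 14 men and 10 women doesn't confound the comparison. Daily variation in tea or fruit intake adds noise, which the tight interval already reflects. The ride is common to both periods. Carryover would most likely raise the placebo values and shrink the difference, and there is no order effect to suggest it.

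I also wonder about picking a winner from 45 metabolites, but hippurate is the primary outcome, so that objection falls away. The measurement is comfortable as well. These values imply roughly 3 to 8 mM, easily quantified from hippurate's aromatic signals at 600 MHz, and it is stable at −80 °C.

The direction makes biological sense, because gut microbes convert polyphenols to benzoate, which is then conjugated with glycine. A spot sample wouldn't establish total daily excretion or a performance benefit, but the proposed statement claims neither.

Yes, I'm confident that result would justify the claim. I would report that a week of the blackcurrant drink raised next-morning, osmolality-normalized urinary hippurate about 2.5-fold relative to placebo, give the model's estimate and confidence interval, and buy the targeted assay for the follow-up.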